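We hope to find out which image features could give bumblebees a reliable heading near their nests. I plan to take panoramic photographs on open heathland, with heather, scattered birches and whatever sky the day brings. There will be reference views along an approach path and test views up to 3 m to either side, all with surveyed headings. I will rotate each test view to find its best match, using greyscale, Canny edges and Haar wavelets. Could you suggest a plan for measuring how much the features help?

Choose a sky-adjusted pixel baseline first, and make the features beat both it and raw greyscale. In level, unobstructed views of simulated tussocks, raw greyscale ranks about last, yet zeroing its sky makes it as good as Canny and better than wavelets at 1°/px. A win over untouched pixels therefore need not show any benefit specific to features. Real skies over heather call for a quick check of which adjustment to use, since zero is not established as the best value.

1. Make a sky mask for each photograph and view it as an overlay. See what it actually selects, especially around dark clouds, pale birch bark and bright sand, and correct obvious mistakes.

2. Pick a few dozen test views with known headings. Include offsets large enough to produce some failures, because views that always match cannot separate the candidates.

3. Prepare raw greyscale, greyscale with the sky at zero, and greyscale with the sky at the mean terrain intensity. Give reference and test images the same treatment.

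4. Rotate each test view against its reference, take the heading with the smallest image difference, and count errors above 22.5°. Keep the version that fails least as your baseline.

5. Run the full set at 0.5, 1, 2 and 4°/px, including raw greyscale and the better sky adjustment alongside edges and wavelets. Score each by the lateral offset at which 10% of locations fail.

6. Repeat with 5° and 10° of pitch and roll, and with part of the view obstructed. Expect these changes to alter which encoding leads, so keep their results separate.

7. Report both pixel scores for every resolution and condition. Conclude that a feature improves heading recovery on your heath only where it exceeds the higher of those two.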